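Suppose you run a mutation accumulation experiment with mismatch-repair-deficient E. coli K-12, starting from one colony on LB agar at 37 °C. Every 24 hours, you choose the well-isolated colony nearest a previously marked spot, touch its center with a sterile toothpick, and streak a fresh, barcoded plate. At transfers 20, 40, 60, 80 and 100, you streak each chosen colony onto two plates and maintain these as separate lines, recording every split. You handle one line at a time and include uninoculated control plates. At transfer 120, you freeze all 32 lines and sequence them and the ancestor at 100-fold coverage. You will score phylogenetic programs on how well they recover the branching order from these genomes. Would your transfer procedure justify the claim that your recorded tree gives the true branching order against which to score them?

My records describe which plate was streaked from which, while the programs will reconstruct which cells descended from which. The two agree if each line passes through a single cell often enough and never picks up cells from another line. A well-isolated colony normally grows from one cell, so however many variants my toothpick carries, the next day's pick reduces them to one founder. Occasionally a colony will start from two cells stuck together, but both came from the previous day's colony, and such a mixture is very unlikely to survive repeated streaking.

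What happens at a split? A mutator colony is already genetically varied, so the founders of the two daughter lines may differ. Their common ancestor nevertheless lived within that colony or, rarely, a transfer or so earlier. That slightly shifts the date of the fork. To change the order of forks, separate lineages would have to persist together from one split to the next, through twenty successive single-colony picks, which is not a realistic risk.

A swapped plate or a stray colony from a sister line would really falsify the tree, and all my lines will look much alike. The uninoculated controls would reveal contaminated agar, though they cannot reveal a swap. For that I rely on barcodes, recorded splits and handling one line at a time with a sterile toothpick, which leave little opportunity for either mistake. A stray cell would also have to produce the very colony nearest my mark.

Mismatch repair deficiency should give me dozens of mutations along each twenty-transfer branch. Some will recur independently or revert, particularly in single-base repeats, and selection during colony growth may favor similar changes in different lines. These could mislead a program, but they cannot alter who descended from whom, and coping with them is part of the test.

Barring an unnoticed handling error, I am confident that the recorded tree gives the true branching order. I would keep the procedure as it stands and score the programs against that tree.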